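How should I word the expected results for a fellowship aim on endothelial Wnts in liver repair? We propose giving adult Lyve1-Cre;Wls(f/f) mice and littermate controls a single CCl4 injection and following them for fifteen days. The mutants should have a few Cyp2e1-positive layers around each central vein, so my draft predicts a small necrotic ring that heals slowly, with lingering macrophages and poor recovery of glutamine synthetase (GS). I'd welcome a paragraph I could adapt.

Change the design before polishing the prediction. Those mutants are protected from detectable injury after one CCl4 dose, despite their Cyp2e1-positive layers. You should expect normal day 2 ALT/AST, no perivenous macrophage infiltrate and no obvious architectural change. That suits an aim on susceptibility, but a repair aim needs the deletion to come after the insult.

Put these steps in your approach:

1. Switch to Cdh5-CreERT2;Wls(f/f) mice with no prior tamoxifen. Use identically treated Cre-only littermates, and add vehicle arms for both genotypes.
2. Administer intraperitoneal CCl4 on day 0 at 1 μL/g body weight, diluted fourfold in corn oil.
3. Only then begin tamoxifen, at 250 mg/kg intraperitoneally once daily for three days running.
4. Assay ALT/AST on day 2 and assess perivenous F4/80 staining on day 5.
5. Map GS, Cyp2e1 and E-cadherin on days 5, 7 and 15, comparing each genotype with its vehicle arm.

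Budget for a pilot of roughly three mice per genotype plus vehicle-treated mutants, with enzymes on days 1 and 2 and necrosis on day 2. State that you will proceed if injury is comparable, and that otherwise you will not interpret later differences as repair effects alone.

Avoid promising that missing GS will prove defective repair. Deletion without any injury produces the same zonal pattern by two weeks.

For the expected results, use this wording: "We expect similar day 2 aminotransferase elevations and day 5 perivenous macrophage infiltrates in both genotypes. We expect controls to regain zonation, while mutants will show almost no GS, a narrow Cyp2e1 zone and perivenous E-cadherin through day 15. Vehicle arms will define the changes caused by deletion alone. By inducing deletion after CCl4, we will compare recovery from a similar initial injury."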